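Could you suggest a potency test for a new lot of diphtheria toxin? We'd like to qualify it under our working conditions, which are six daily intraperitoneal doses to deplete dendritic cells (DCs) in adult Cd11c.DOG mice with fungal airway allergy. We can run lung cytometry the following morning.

Your target is a mixture, and a response in one part of a mixture can disappear among the rest. Trypanosome researchers meet this when antisense peaks, clear in polyadenylated RNA, fade in broader preparations, probably diluted by RNA that hasn't changed.

Your responding fraction is the conventional DCs, and your background actually grows. With this schedule, CD64+ inflammatory DCs can rise far enough above controls that neither total MHCII+CD11c+ nor CD11b+ numbers decline. Either gate could make you reject a potent lot.

Qualify it on absolute losses of XCR1+ cDC1s and Mgl2+ cDC2s, gating CD26-low CD64+ DCs separately. Give wild-type controls the same challenge and toxin. Plasmacytoid DCs and alveolar macrophages should also fall, so question the lot if they and the cDC1s survive.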